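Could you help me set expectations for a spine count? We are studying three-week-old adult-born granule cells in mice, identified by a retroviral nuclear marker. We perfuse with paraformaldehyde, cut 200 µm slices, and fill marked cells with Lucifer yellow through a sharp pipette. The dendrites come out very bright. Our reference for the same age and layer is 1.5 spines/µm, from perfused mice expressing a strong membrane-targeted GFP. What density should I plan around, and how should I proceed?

The usual approach is to adopt the matched reference as your expectation, and its weakness is that it assumes the preparation leaves spine numbers alone. That can fail when immature granule cells are patched and filled in living slices. Counts can then fall by nearly half despite bright labeling, possibly because new spines retract before fixation.

Your mice are perfused before any cutting or filling. The spines are already fixed when the pipette arrives and cannot retract, so plan around 1.5 spines/µm with no reduction.

1. Sample the same dendritic layer as the reference, using the same imaging resolution and counting rules.
2. Keep postfixation and injection times consistent, and accept only dendrites filled to their tips.
3. Count on coded images, divide by traced dendritic length, and average by cell and then by mouse.
4. Compare the first few mice with the reference. If they disagree, check fill quality and the visibility of thin spines, since different labels can reveal different fractions of the spines present.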